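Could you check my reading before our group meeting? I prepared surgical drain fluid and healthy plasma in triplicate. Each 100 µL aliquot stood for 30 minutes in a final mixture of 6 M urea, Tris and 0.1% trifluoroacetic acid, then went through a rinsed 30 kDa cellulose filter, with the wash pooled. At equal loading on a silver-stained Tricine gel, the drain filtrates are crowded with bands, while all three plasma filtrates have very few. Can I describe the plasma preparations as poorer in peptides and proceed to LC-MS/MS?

Yes, that reading is reasonable. A sparse lane calls for re-extraction when the fluid was filtered in urea alone, because that preparation recovers peptides poorly and can make a rich sample look nearly empty. Your mixture already contained 0.1% trifluoroacetic acid before it reached the membrane, so that concern does not apply. The crowded drain lanes also show that the preparation and stain worked, and healthy plasma is expected to yield several times fewer peptides than wound fluid.

Carry on with the filtrates you have. Add 5 µL of 10% formic acid to 80 µL of each, desalt on StageTips, and inject without digestion. Set the search to nonspecific cleavage, allow methionine oxidation and deamidation, and filter at a 1% false discovery rate. Compare unique peptide counts across your triplicates, using repeat injections before you call any particular peptide absent.

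At the meeting, say that plasma gave fewer detectable peptide bands than drain fluid under the same preparation. That is a fair comparison, although it does not measure absolute peptide content.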